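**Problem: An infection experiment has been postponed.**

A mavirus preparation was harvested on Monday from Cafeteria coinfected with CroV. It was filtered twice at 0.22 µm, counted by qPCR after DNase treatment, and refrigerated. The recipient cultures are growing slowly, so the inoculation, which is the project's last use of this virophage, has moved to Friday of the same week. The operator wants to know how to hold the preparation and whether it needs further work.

Free mavirus particles reportedly stop being infectious once frozen, whereas a copy integrated in a host genome can be preserved with the living cell. That matters when a stock must last for months. In that case, you would let it integrate, without CroV, into a host lacking inducible virophages, freeze cloned carriers, and recover particles by CroV induction and one low-dose amplification.

This preparation has only to spend four days in the refrigerator, and nothing is needed afterward. Use it as planned.

Leave the tube at 4 °C until Friday. Count the recipient cells that morning, and calculate the inoculum volume as the number of cells multiplied by the desired particles per cell, divided by the stock concentration. Make your usual allowance for DNase-resistant genome counts, which can exceed infectious particles five- to tenfold. Include the normal uninfected and CroV-only controls.

Friday falls well inside the customary two weeks for refrigerated filtrate. That window is working practice rather than a measured shelf life, and rising virophage copies in the coinfected flasks will confirm that the inoculum was active.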